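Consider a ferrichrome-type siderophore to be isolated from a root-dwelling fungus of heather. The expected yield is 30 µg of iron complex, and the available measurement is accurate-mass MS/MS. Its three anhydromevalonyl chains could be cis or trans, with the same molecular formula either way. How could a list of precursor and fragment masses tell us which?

Once iron is removed, the reference isomers favour different fragmentation routes: trans desferrirubin eliminates internal hydroxyornithine, while cis desferrirhodin chiefly eliminates acyl groups. The reason is unsettled. Their complexes appear to lack this contrast, so the first step must be iron removal, tried on an aliquot with 8-hydroxyquinoline.

For singly charged ions, precursor m/z minus fragment m/z gives the neutral mass lost. Call the iron-free [M+H]⁺ value P.

Hydroxyornithine loss gives P − 130.074.

Acyl losses give P − 112.052n, where n is 1, 2 or 3.

Losing one acyl group and water gives P − 112.052 − 18.011, or P − 130.063.

That last fragment lies only 0.011 from the diagnostic one, hence a resolving power of about 100,000. Both geometries yield acyl losses, so strong P − 130.074 indicates trans, while its near absence amid dominant acyl losses suggests cis.

These premises cover the reference pair and trans epichloënin A on one instrument, and cannot guarantee three identical chains. Therefore run both references under the unknown's conditions. Accept a match provisionally when they clearly differ, and otherwise gather enough for NMR.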